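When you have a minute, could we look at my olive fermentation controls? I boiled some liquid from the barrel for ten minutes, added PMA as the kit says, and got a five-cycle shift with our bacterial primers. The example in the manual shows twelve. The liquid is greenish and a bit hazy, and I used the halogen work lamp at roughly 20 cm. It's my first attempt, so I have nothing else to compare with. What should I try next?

Try washing the cells before adding PMA. Hazy olive brine shades the dye, and its salt and acidity can also interfere. Five cycles is already about 97% suppression, so this is a reasonable start.

1. Spin 1 ml at 10,000 g for five minutes, wash twice in PBS and resuspend until barely cloudy. Compare this with unwashed liquid, testing both boiled and unboiled, each with and without PMA. A larger shift in washed, boiled cells points to the liquid.

2. If washing doesn't help, check the light, as halogen lamps give relatively little blue. Use 25 to 50 µM PMA, ten minutes in the dark, then compare five and fifteen minutes under a lamp of at least 500 W. Your distance is fine. Lay clear tubes on foil over ice and turn them occasionally.

3. Include a no-template control and an extraction blank. General bacterial primers detect DNA in reagents, so if your treated sample is within about three cycles of the blanks, you need more starting cells.

4. Check the amplicon length. Products near 100 bases often escape modification, and 300 to 500 usually gives better suppression.

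If it remains poor, run a boiled pure culture to separate technique from sample effects. You needn't match the manual: a repeatable eight to ten cycles, with little shift in a fresh live culture, is enough to follow a fermentation.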